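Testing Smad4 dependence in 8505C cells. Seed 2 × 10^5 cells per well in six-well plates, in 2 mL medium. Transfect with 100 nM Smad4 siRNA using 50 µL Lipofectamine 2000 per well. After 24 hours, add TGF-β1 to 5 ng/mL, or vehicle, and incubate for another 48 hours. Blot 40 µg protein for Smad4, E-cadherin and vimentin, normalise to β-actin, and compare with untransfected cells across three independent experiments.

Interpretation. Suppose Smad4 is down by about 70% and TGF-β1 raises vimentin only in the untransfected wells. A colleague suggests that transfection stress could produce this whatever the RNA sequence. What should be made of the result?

The 50 µL of Lipofectamine 2000 stands out, because a six-well siRNA transfection normally takes about 5 µL. Roughly ten times that much cationic lipid is likely to injure or kill many of the cells, and 100 nM siRNA is also at the high end. The untransfected wells experience neither, so the comparison changes cell health along with Smad4.

Could that produce this particular result? It would require stress to lower Smad4 and blunt vimentin induction, and both are plausible at this dose. Injured cells reduce protein synthesis, and the survivors may respond poorly to TGF-β1 whatever RNA they received. Some of the 70% decrease may well be true silencing, but that would not establish why vimentin failed to rise. Equal loading and β-actin normalisation cannot correct for sick cells, and three experiments would reproduce the same injury.

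The colleague is therefore right, and the result does not establish Smad4 dependence. Titrate the lipid around 3–5 µL with 10–25 nM siRNA, checking viability and knockdown at 72 hours. Then compare two independent Smad4 siRNAs with a non-targeting siRNA at the same dose and with lipid alone, each with and without TGF-β1. If healthy cells given non-targeting siRNA still induce vimentin, while both Smad4 siRNAs prevent it, the response can reasonably be attributed to Smad4.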